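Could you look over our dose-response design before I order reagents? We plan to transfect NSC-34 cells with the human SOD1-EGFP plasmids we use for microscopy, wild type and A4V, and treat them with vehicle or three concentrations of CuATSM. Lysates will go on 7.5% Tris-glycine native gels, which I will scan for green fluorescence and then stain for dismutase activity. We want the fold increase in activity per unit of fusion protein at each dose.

Reclone both inserts as SOD1-tdTomato before you start. On these gels, SOD1-EGFP migrates too close to the cells' own mouse SOD1 for accurate densitometry. The mouse enzyme adds clearing without fluorescence, which should inflate a weak A4V signal most. Any host response to CuATSM could also be credited to your construct. The tdTomato fusion separates well enough to measure, and your EGFP plasmids remain useful for microscopy and denaturing immunoblots.

1. Six hours after transfection, pool each construct's cells and replate them across doses to equalize transfection.
2. Carry untransfected cells and inactive G85R-tdTomato through vehicle and the highest dose. Neither should clear the stain at the fusion positions. If either does, adjust gel percentage or run length. This check matters because the evidence for the tag choice is qualitative.
3. Harvest at about 48 hours and load amounts that keep both signals linear.
4. Divide background-subtracted fusion clearing by matching fluorescence, excluding the host band and using the same species throughout.
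5. Normalize to vehicle-treated wild type on each gel, then calculate each construct's fold change. Report dimer fractions separately.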